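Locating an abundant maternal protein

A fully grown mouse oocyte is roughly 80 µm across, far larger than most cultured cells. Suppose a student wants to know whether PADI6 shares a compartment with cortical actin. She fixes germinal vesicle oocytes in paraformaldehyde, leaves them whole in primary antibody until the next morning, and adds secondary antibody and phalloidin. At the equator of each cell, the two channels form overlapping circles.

Reporting colocalization could assign to the cortex a protein that actually fills the cytoplasm. Following paraformaldehyde fixation, lattice proteins can form spurious rings during long incubations, or simply overnight in buffer. Allowing extra time for penetration therefore backfires.

Fix fresh oocytes, permeabilize, wash, and immediately give one hour of primary antibody at room temperature, finishing that day. Trust a surviving ring only if sections also show it. Not every laboratory sees this effect, so check by staining half the cells after a night's wait. A ring that strengthens with waiting is artificial.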